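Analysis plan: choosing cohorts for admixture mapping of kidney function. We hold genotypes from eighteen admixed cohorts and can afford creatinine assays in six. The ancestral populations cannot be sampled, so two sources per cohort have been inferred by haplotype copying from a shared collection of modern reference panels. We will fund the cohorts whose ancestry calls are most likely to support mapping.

Selection will consider expected accuracy alongside panel contrast, Rst. Divergence between sources can be nearly unrelated to accuracy, because even distant sources blur together when donors resemble both equally. For each panel, we will estimate its Fst to the two reconstructed sources, square the difference and divide by the mean of those two values. Averaging across panels gives Rst. Cohorts ranking lowest may have overconfident calls, so funding them will require simulations with the true sources withheld from the donors. Rst is only modestly predictive and little tested, so we will set no threshold.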